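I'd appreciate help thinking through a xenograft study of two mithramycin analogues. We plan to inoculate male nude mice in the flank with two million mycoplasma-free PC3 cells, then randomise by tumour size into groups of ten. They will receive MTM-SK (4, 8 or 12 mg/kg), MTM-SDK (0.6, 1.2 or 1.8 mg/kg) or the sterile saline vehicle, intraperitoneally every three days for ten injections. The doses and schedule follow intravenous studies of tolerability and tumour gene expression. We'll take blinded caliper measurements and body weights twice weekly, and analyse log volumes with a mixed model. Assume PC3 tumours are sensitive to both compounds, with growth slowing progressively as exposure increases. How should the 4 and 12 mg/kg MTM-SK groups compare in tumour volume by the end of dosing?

Calipers measure the bulk of a flank mass, including viable tumour, stroma, fluid and necrotic tissue. Over roughly four weeks of dosing, differences in PC3 bulk should mainly reflect accumulated differences in net growth. If the drug had no effect, both dose groups would track the saline group. Given the assumed sensitivity, the issue is whether tripling the dose increases tumour exposure.

The change of route deserves consideration. Intraperitoneal delivery generally gives a later, lower plasma peak than intravenous injection, and some drug passes through the liver first. However, both groups receive the same compound by the same route, so incomplete absorption would scale both exposures down while preserving their order. To erase the difference, absorption would have to be saturated by 4 mg/kg, or be so poor that neither dose acted. Neither is likely for a dissolved compound of this size, which should be readily absorbed across the peritoneum. The route may alter the size of the effect, but is unlikely to change its direction.

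Toxicity could also give a misleading signal, since mice losing substantial weight can grow smaller tumours, and early removals could distort the high-dose mean. That would require marked weight loss or several withdrawals. The doses were guided by tolerability studies, and although repeated intraperitoneal dosing may be tolerated somewhat differently, twice-weekly weights should reveal a problem that large. Nothing given suggests one.

The 12 mg/kg MTM-SK group should therefore have smaller tumours than the 4 mg/kg group by the end of dosing, with a shallower log-volume slope in the mixed model. The 8 mg/kg group should lie between them, and the saline group should have the largest tumours. The gap need not be threefold, and slower growth does not imply shrinkage from the starting volume.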